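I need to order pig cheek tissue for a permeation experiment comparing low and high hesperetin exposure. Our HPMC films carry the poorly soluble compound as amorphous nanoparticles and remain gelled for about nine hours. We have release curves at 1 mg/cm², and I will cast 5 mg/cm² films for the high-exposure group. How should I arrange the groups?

Before ordering tissue, confirm that your high-exposure film actually delivers more. It could release less total drug, probably because hesperetin precipitates inside the lingering gel. This is not established for every compound, so measure four-hour release from both films in micrograms per square centimeter, using ample medium. If the stronger film falls short, switch to a faster-disintegrating matrix such as hydroxypropyl starch and retest both strengths. Adjusting plasticizer or minor additives is unlikely to help. Then define your groups by measured release, with tissue from each animal in both.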